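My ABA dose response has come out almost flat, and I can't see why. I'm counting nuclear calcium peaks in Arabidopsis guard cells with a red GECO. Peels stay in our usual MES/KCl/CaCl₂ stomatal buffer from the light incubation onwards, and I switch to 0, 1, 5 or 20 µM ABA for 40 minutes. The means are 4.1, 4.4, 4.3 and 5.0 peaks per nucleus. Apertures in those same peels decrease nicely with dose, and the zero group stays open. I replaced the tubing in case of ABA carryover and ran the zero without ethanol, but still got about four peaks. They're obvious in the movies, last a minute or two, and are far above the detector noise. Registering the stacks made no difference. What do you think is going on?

You're most likely counting real transients driven by your buffer's CaCl₂. Even 20 µM can set off guard cell nuclei despite 50 mM KCl, masking an ABA response. ABA also partly works by increasing calcium sensitivity, so closure can follow dose while peak counts stay flat.

- Test the buffer first. Open stomata in your usual mix, then compare untreated peels with and without added CaCl₂ for the full recording. If firing persists, check calcium carryover, then try 50 to 100 mM KCl.
- Once they're quiet, repeat 0 and 20 µM ABA, omitting CaCl₂ from both baseline and treatment solutions. Check that ABA still closes the pores.
- Record five minutes of baseline per cell, since prolonged calcium withdrawal could weaken responses, and compare changes, using plants as replicates.
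- Reanalyse your movies for amplitude, duration and integrated signal in ten minute bins, since totals can hide an early response.

If it stays flat, try a cytosolic reporter, and use aperture for your dose response.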